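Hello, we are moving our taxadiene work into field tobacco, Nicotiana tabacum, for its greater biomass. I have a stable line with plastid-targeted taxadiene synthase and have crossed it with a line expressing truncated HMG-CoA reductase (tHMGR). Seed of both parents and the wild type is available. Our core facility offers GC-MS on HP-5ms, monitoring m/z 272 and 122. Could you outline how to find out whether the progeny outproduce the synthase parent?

Grow the tHMGR parent alongside the progeny, the synthase parent and the wild type. It is your most informative control because it cannot make taxadiene.

In the related N. benthamiana, HMGR and especially tHMGR raise a native compound that runs about 0.1 minute ahead of taxadiene on HP-5ms. It shares m/z 272, 257, 122 and 107, so the facility's method could count it as product. Whether your tobacco does the same is uncertain, and that parent will tell you.

1. Request full scans over m/z 30–300 for all four genotypes.
2. Overlay 272 and 122 with 218, 203, 175 and 147, which mark the host compound. Inspect the front of the peak against a taxadiene reference.
3. If the compound appears, mix extracts of the two parents and alter the temperature program or column until they resolve.
4. Compare only the peak that matches taxadiene's full spectrum and is missing from the tHMGR parent.

If separation fails, call the result undetermined. Subtracting the tHMGR parent's area would assume that the synthase has no effect on the host compound.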